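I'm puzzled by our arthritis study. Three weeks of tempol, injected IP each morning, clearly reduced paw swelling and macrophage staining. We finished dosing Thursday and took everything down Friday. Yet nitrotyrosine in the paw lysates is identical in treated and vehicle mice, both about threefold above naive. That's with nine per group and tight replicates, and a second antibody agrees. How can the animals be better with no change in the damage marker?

Most likely, Friday's harvest missed the effect. Tempol clears quickly, and in inflamed skin nitrotyrosine can fall within 30 minutes of a dose yet return to diseased levels by 24 hours, even as pathology improves. Paws may differ, so check directly.

In the next cohort, collect tempol and vehicle paws 30 minutes and 24 hours after the last dose. Stagger injections to keep intervals constant, and snap freeze immediately. A decrease only at 30 minutes shows transient suppression. Dosing in drinking water through to takedown would narrow the gaps in exposure.

With tight replicates, two antibodies and a clear rise over naive, I'd believe your blot. Beyond timing, I'd consider these explanations, in order:

1. Nitration continued while inflammation fell. Tempol can dampen redox-sensitive signaling without stopping nitration, which comes from myeloperoxidase as well as peroxynitrite. Check myeloperoxidase and Ly6G, since macrophage staining would miss persistent neutrophils.

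2. The signal is old. Nitrotyrosine on long-lived matrix proteins can outlast its cause, particularly if arthritis preceded dosing. Paws collected at treatment onset would give you that baseline.

3. The lysate hides a local change. A synovial decrease could be swamped by skin, bone and tendon, so dissect synovium next time.

Meanwhile, stain your existing sections for nitrotyrosine and Ly6G. Signal around neutrophils favors ongoing nitration, matrix staining suggests old damage, and a synovial decrease points to dilution.

Measure F2-isoprostanes in the new cohort too. For now, you can report reduced inflammation and unchanged nitrotyrosine a day after dosing, with the antioxidant mechanism unconfirmed.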